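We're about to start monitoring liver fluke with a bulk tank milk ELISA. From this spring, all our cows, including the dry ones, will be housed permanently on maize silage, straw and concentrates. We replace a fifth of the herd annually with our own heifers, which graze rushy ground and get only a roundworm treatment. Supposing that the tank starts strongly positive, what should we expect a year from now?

**Best answer:** You are closing one route of exposure while measuring a pool whose members bring their past with them. Such a pool changes only as fast as the signal fades in individuals, or as unaffected individuals replace them. If newcomers carry the signal too, it may never clear.

Your tank pools antibodies from cows infected before housing and from heifers fresh off the rushes. It could well remain positive, tempting you to conclude that housing has failed or that the feed is carrying fluke.

You may have heard that antibodies go in about six months, but that applies after effective treatment. Untreated cattle infected as heifers can still be seropositive at four years and older, even without grazing since first calving. This apparently happens in many cows, probably because a few flukes live on. That evidence is thin and concerns individual animals, so I can't give you a figure for the tank.

Follow its numerical trend, and back it with individual tests. Get antibody values for second-season heifers, first-lactation cows and the oldest cows, with faecal tests on the cows. Persistence should show as modest levels, declining with age, and few eggs. Retest seronegative cows after a season indoors, when they should still be negative. If they are, and heifers keep arriving positive, direct your grazing changes and fluke treatment at the heifers.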